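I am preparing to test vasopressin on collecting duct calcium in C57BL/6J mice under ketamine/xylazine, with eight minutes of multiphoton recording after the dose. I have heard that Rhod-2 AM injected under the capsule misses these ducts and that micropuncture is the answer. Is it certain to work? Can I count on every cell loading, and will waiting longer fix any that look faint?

Micropuncture works in this preparation, but it loads unevenly, so expect usable cells alongside dim ones. The subcapsular route gives you next to nothing, even with sulfinpyrazone.

Use a pipette of roughly 2 µm tip diameter to deliver 10 µM Rhod-2 AM into a surface tubule or adjacent interstitium, at 5–10 nl/min over 15–20 minutes. Confirm that the duct's own cells are labelled and flow continues. For faint labelling, a wait of about 30 minutes for de-esterification is worth trying before more dye, though it may not solve the problem.

Successful loading will also reveal cells whose fluorescence roughly triples on its own. Record bright cells at 860 nm for eight minutes before vasopressin as well as eight after, and repeat with vehicle. Finish with local ATP before calling any cell unresponsive, and avoid relying on a responder percentage, since weakly loaded cells may stay flat.

Go ahead with micropuncture, and base your conclusion on changes in peak size and frequency relative to vehicle, with the mouse as the unit.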